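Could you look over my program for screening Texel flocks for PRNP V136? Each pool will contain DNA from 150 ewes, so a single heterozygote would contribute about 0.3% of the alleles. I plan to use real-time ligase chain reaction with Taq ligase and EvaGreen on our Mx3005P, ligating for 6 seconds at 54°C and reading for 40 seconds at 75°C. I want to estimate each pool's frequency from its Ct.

The setting to change is your 40-second read. Compared with 30 seconds, it makes wild-type background appear about two cycles sooner and raises both your detection and quantification limits about threefold. At 0.3%, a lone carrier could disappear into that background. You would still see a handsome standard curve, because amplification efficiency is unaffected. Use the briefest hold at which the machine reads reliably. On your Mx3005P, start with 30 seconds at 75°C, and run the pools, standards and wild-type controls all on that program.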